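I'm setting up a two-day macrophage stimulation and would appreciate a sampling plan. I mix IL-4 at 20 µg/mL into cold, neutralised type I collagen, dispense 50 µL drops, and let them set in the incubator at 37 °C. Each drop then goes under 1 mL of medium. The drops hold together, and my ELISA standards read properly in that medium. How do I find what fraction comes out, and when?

Keep mixing the IL-4 in as you do now. Cytokines this dilute can become almost undetectable when a gel is formed around them by photoinitiated radicals, which is why such gels are better loaded afterwards. Your collagen assembles on warming, with no radical-generating step, so that concern does not apply.

Each drop contains 1 µg of IL-4. Prepare at least three, along with a cytokine-free drop for background and a gel-free well containing the same dose to track losses during incubation. Collect and replace the whole millilitre at 1, 2, 4, 8, 24 and 48 hours. The early points matter because small proteins generally leave collagen quickly. Freeze samples in low-binding tubes and dilute them into the ELISA's range.

For each collection, multiply concentration by volume. The running total divided by 1 µg is your fraction released. Count any rinse as a collection too. Finally, give macrophages some released material alongside fresh IL-4 at the same measured concentration, and compare a response such as CCL22 secretion.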